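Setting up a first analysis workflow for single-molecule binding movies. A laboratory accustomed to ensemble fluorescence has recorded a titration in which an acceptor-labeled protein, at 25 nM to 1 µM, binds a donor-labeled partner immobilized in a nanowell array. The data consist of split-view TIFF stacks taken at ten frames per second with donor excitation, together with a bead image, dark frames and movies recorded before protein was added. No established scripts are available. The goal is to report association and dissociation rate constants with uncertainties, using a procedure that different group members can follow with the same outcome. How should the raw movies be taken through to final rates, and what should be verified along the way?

Build one version-controlled pipeline with a shared settings file, using an established package such as SPARTAN or iSMS for trace extraction.

Subtract the averaged dark frames and map the channels with the beads, aiming for residuals below half a pixel. Correct drift, locate wells, and extract both intensities with local background subtraction. Use the protein-free movies to measure donor leakage and bleaching. Determine acceptor background at every concentration, since direct excitation grows with added protein.

Keep wells with one donor bleaching step and a preset minimum signal-to-noise ratio, truncate before bleaching, exclude donor blinks, and log rejections. If acceptor baselines are flat, fit FRET efficiency with a two-state hidden Markov model. If the acceptor (A) wanders while the donor (D) stays flat, protein is probably sticking to the wells, creating false FRET events. In that case, require a donor drop by calculating A × (D − D0)², where D0 is that trace's median unbound donor intensity. Set one threshold per trace by a fixed rule, such as a quarter of its bound level. This can miss low-FRET binding. Either way, inspect random traces for opposing donor and acceptor steps, and count false events using a nonbinding partner with 1 µM labeled protein.

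Fit dwell times by maximum likelihood, treating truncated dwells as censored and checking that survival curves are single exponentials. The binding rate should rise linearly with labeled protein concentration, with the association rate constant as its slope. The dissociation rate should stay constant. Bootstrap whole wells for confidence intervals, and report variation across three independent experiments.

Finally, compare the ratio of off to on rate constants with the ensemble Kd, and repeat one concentration at half the laser power to expose acceptor bleaching. If many events last under 0.3 seconds, record faster. Before adopting the workflow, have two people independently recover known rates from simulated traces.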